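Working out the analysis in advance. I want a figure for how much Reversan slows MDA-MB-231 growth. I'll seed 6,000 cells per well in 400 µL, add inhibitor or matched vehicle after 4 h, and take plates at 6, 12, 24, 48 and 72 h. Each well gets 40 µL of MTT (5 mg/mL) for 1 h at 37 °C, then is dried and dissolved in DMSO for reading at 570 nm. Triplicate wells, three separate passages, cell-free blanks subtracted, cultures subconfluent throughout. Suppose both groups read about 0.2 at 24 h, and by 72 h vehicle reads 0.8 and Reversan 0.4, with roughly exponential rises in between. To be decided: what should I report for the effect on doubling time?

Consider what your cells go through. They spend four hours attaching, meet Reversan, and have been exposed for 20 hours by the 24 h reading. They then keep growing with space and ample medium, so at each harvest they should still be cycling. Their last hour is spent taking up and reducing MTT, and drying comes only after the formazan has formed.

During that hour, a treated cell might make a different amount of formazan, because Reversan blocks efflux transporters and could indirectly alter reducing activity. However, transporter inhibition starts quickly, and any steady change in signal per cell cancels when you calculate a fold increase within each group. To explain your whole result, signal per treated cell would have to halve progressively relative to vehicle between 24 and 72 h, while division continued normally. Matching readings after 20 hours of exposure and a roughly exponential rise give little reason to suspect that. Modest drift could shift the estimate, but is unlikely to erase it.

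The earliest plates catch cells still spreading and recovering from seeding, so I would leave those out of the fit. Fit log blank-corrected absorbance against time from 24 to 72 h for each passage.

Vehicle rises fourfold in 48 hours, giving a doubling time of about 24 h, while Reversan rises twofold, giving about 48 h. Report that Reversan roughly doubled the MTT-derived population doubling time over 24 to 72 h at your concentration, equivalent to a 50% lower net growth rate. That figure includes any cell death as well as slower division.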